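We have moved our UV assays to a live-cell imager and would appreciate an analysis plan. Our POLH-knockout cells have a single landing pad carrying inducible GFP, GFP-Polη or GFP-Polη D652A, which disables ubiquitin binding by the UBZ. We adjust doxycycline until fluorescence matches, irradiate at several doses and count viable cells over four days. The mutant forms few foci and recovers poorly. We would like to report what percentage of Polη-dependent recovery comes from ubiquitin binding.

Add a construct with no UBZ before calculating that percentage. A point mutant can accumulate poorly on chromatin and rescue far less than a protein missing the domain, which would inflate your answer. Equal fluorescence does not exclude this.

1. Put Polη residues 1–511 into the landing pad, adding a C-terminal nuclear localization signal to replace the native one. This is the most important addition.

2. Make a full-length construct mutated only in PIP2, the PCNA-binding box near residue 707 that the truncation loses. It should rescue about normally.

3. Check for redundancy with PIP1, near 443, and PIP3, near 483. Change the conserved hydrophobic residues to alanine to make a full-length triple mutant and a truncation mutated in both remaining boxes. Weaker rescue by the latter supports a UBZ role that intact boxes could hide.

4. Fractionate every line with and without UV. Extract with mild detergent, digest the pellet with micrococcal nuclease, and immunoblot whole-cell, soluble, chromatin and insoluble samples. Your images cannot replace this step, since PIP2 mutants lack foci but still reach chromatin and protect cells.

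5. At comparable expression, find the dose that reduces viable counts to 37% of each line's unirradiated control. From those doses, calculate percentage rescue lost as 100 × (wild type − construct)/(wild type − GFP alone).

6. Compare the designs. If D652A is depleted from chromatin and does worse than the truncation, its excess defect is not attributable to binding that both lack. Report the difference between the truncation and the PIP2 mutant instead. If they agree and both reach chromatin normally, your original interpretation is safer.

Describe the figure as approximate. The truncation also drops RAD18-binding, REV1-binding and regulatory sites and could escape normal control. The evidence for the discrepancy comes from ectopic expression in transformed fibroblasts assayed with caffeine, so these comparisons must establish its size in your cells.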